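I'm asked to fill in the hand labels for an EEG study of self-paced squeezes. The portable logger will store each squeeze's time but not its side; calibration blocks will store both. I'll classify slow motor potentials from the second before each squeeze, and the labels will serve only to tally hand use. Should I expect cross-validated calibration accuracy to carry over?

Slow signals, cut backward from a voluntary act, make me pause. A score can grow with mere persistence and be credited to something else. Aligned accuracy can rise long before an action that the signal can't forecast, the lead reflecting relaxation time. To claim prediction, I'd need windows sampled regardless of squeezes, and a null with matching dynamics, which shuffling doesn't give.

But I'm only labelling completed squeezes at known times. Every epoch in use will be selected exactly as in calibration, and left and right epochs really differ, even if persistence is why. With comparable recordings, accuracy should carry over. I'll align to the squeezes, cross-validate by block and apply the classifier.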